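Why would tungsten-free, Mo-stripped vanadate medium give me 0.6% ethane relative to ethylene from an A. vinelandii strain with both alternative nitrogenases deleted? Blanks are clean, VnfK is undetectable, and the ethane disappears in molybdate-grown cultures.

My best bet is that the ethane comes from NifDK carrying the wrong cofactor. Deleting the alternative structural genes normally leaves the machinery for making FeV-cofactor intact, and Mo starvation switches it on. This strain also accumulates plenty of NifDK without Mo, and can match its Mo-starved parent in both ethylene and ethane. NifDK loaded with FeV-cofactor reduces acetylene to some ethane while fixing N2 poorly, if at all, so it could give 0.6% without any VnfK, although its formation in cells is unproven. Molybdate would abolish the ethane by restoring FeMo-cofactor and repressing the vnf genes.

The next candidate is an iron-only cofactor in NifDK, which would make the vanadate incidental. Much less likely is surviving Anf activity, which a VnfK blot wouldn't reveal. An internal anfD PCR will settle that if the strain hasn't been sequenced.

The quickest test is to split one Mo-starved, ammonium-grown culture, wash it, and derepress triplicates with no added metal, 1 µM vanadate, 1 µM molybdate, or both. Ethane that depends on vanadate points to the FeV hybrid, while a similar ratio without vanadate favours an iron-only cofactor. Derepress for about eight hours rather than demanding diazotrophic growth, which the hybrid may not support, and blot the same cultures for NifDK.

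Keep acetylene, aeration and temperature identical, since product ratios depend on assay conditions, and take several time points. Also check that the molybdate cultures make enough ethylene for 0.3% ethane to be measurable. Plot the absolute rates as well as the ratio, because falling ethylene alone can raise the percentage.

For direct evidence, purify NifDK from the vanadate culture, confirm that the ethane activity follows it, and measure V, Mo and Fe by ICP-MS. Whole-cell metals can show whether enough Mo remains to explain the ethylene, but won't identify the cofactor because Azotobacter stores both Mo and V. If purification is impractical, deleting nifDK in this background should eliminate both products, although that identifies only the protein responsible. A parallel 15N2 assay is worthwhile too, as the hybrid should lower the nitrogen fixed per ethylene formed.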